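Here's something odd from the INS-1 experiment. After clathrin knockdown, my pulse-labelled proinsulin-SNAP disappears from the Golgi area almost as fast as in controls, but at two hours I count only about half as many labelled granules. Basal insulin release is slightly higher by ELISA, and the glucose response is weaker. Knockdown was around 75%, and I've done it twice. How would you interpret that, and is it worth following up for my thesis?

My best guess is that proinsulin leaves the Golgi on time, but less of it stays in regulated granules. Clathrin is better known for remodelling immature granules than for budding them, and faulty maturation with early release would fit your higher basal secretion and weaker glucose response. It's worth a month's follow-up, although two experiments are preliminary and residual clathrin could still support exit.

The other candidates are lysosomal degradation of new granules and undercounting because they are dimmer or clustered. One pulse-chase can separate these. Collect cells and medium at 0, 30, 60 and 120 minutes in low glucose, and measure labelled SNAP by in-gel fluorescence, which also shows processing. Extra label in the medium means premature secretion. A falling total, rescued by 100 nM bafilomycin, suggests degradation, though bafilomycin also impairs processing. Unchanged cellular label suggests a counting or packaging problem, so check z-stacks and intensity per granule.

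Normal exit speed doesn't prove normal sorting, because microtubule-dependent tubules can drain the Golgi when the clathrin adaptor AP-1 is lost. That may not apply to proinsulin, but if label is secreted early, look for excess Golgi tubules carrying it together with a constitutive cargo.

Add a proinsulin-specific ELISA, since your insulin assay may miss the precursor, and normalize secretion to content. Compare 2.8 and 16.7 mM glucose with 30 mM KCl to separate glucose sensing from exocytosis.

Before building a chapter on it, reproduce it with a second siRNA or rescue. Clathrin loss also blocks endocytosis, so compare AP-1 and AP-2 knockdowns. If only AP-1 loss reproduces it, you have a promising thesis project.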